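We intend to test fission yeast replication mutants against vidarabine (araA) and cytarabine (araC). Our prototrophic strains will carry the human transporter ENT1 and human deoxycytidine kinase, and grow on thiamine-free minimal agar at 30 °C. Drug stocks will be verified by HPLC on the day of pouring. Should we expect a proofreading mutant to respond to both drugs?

Spoiled stocks are the usual fear, but your HPLC check covers that. I would look instead at your reliance on one enzyme to activate two different precursors. Wherever conversion is the slow step, easier entry does little for a compound that the enzyme handles badly.

Deoxycytidine kinase (DCK) phosphorylates araC well and araA relatively poorly. I therefore suspect that you will see an araC response and a weaker araA response, which could be misread as the polymerase tolerating araA.

In budding yeast on defined medium without thiamine, adenine, uracil and leucine, the first phosphorylation is the main obstacle. Human adenosine kinase (ADK) plus DCK gives sensitivity to both drugs with no added transporter. Fission yeast may differ in uptake or native kinase activity, so check before building the panel.

Compare your design with ADK plus DCK, with and without ENT1, in both the parent and a Pol δ proofreading mutant. Include kinase-free cells, confirm expression by blot, and titrate from around 10–20 μM. If activation is limiting, ADK should strengthen the araA response, and you should then put both kinases in every strain.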